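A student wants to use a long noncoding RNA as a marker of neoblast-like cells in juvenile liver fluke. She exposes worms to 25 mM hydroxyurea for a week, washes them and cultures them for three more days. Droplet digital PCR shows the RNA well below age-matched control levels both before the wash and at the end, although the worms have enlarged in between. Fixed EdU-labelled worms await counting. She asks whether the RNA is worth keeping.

**Does enlargement show that division restarted?**
No. After this exposure, bodies can grow while labelled nuclei stay scarce. The evidence is limited, so she should count hers.

**Should she reject the RNA for staying low?**
No, because that is what a neoblast transcript is predicted to do. She should keep it if EdU, nanos and argonaute also remain low relative to age-matched controls, then check its localisation.

**When could she demand a rebound?**
She could demand one only after showing that EdU labelling returns following the dose and exposure she uses.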